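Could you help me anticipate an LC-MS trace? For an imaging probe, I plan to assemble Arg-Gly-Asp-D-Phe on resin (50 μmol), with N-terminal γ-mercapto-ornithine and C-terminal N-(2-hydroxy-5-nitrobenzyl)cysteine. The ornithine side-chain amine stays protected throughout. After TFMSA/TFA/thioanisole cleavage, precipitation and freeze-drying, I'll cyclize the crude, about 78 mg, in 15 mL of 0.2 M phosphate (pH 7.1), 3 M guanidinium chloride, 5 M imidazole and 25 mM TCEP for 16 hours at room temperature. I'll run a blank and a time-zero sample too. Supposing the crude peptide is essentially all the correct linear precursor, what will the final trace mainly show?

The C-terminal N-(2-hydroxy-5-nitrobenzyl)cysteine is a masked thioester, generated by an N-to-S acyl shift near neutral pH. The mercapto-ornithine thiol captures that acyl group, and an S-to-N shift onto the α-amine locks in the head-to-tail amide. Imidazole promotes acyl transfer, TCEP keeps the thiols reduced, and the protected side-chain amine cannot compete.

Could chains ligate to each other instead? At most, 50 μmol in 15 mL gives about 3.3 mM peptide. Oligomers would dominate only if a chain's activated end met another molecule more readily than its own N-terminus. Here, glycine and D-Phe favour the turns needed for closure, and capture first forms a thiolactone that is larger and less strained than the final pentapeptide ring. The precursor concentration also falls as the reaction proceeds. Ring closure should therefore win comfortably, leaving any dimer as a minor peak.

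The time-zero sample should show mainly linear precursor, while the blank will identify the early-eluting buffer components. After 16 hours, the precursor should be largely consumed, perhaps with a little hydrolysed linear peptide at 18 Da above the product. The released hydroxynitrobenzyl-cysteine unit will give its own strongly UV-absorbing peak.

The main peptide peak will be the monomeric ring, cyclo(γ-mercapto-Orn-Arg-Gly-Asp-D-Phe), with its thiol free and its ornithine side-chain amine still protected, at an [M+H]⁺ of about 622.3 plus the mass added by that protecting group.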